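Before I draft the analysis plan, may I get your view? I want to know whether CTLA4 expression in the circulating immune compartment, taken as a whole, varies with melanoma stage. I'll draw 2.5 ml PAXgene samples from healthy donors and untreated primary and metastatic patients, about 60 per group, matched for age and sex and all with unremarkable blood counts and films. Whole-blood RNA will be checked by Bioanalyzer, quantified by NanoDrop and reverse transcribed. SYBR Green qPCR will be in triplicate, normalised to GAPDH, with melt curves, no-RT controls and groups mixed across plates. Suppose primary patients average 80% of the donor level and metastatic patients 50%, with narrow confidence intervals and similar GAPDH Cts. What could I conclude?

I start from what the tube captures. PAXgene preserves RNA from all blood cells, so the readout is CTLA4 transcript, mostly from T cells, relative to GAPDH from the whole mixture. If there were no relation to stage, I would expect all three groups near 100%. Similar GAPDH Cts and mixed plates make a reference or batch shift an unlikely source of a full cycle's difference.

Could circulating melanoma cells contribute? They can express CTLA4, but they typically number from none to tens per millilitre, against roughly a million T cells. Each would need thousands of times the average T cell's expression to matter. They would also add signal in metastatic patients, whereas the observed signal falls, so I dismiss that.

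I then think about cell composition. Unremarkable counts and films exclude gross lymphopenia or neutrophilia, although lymphocyte proportions can vary appreciably within normal limits, and regulatory T cells are invisible to a routine count. Such shifts could contribute to the decline. But the question concerns the compartment as a whole, so a smaller share of expressing cells and less transcript per cell are both real ways for its expression to fall.

I would conclude that overall CTLA4 mRNA expression in the circulating immune compartment is lower with more advanced melanoma, by about 20% in primary disease and 50% in metastatic disease relative to matched donors. I would write it up as an association with stage, leaving open which cells account for it and whether protein levels follow.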